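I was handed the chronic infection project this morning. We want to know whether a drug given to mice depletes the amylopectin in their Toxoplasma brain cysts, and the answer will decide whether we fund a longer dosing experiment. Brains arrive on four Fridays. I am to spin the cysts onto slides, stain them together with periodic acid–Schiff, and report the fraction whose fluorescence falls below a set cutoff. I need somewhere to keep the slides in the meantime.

I will fix every slide for 30 minutes in 4% paraformaldehyde, then keep it in phosphate-buffered saline at 4 °C. My instinct was methanol at −20 °C, since glycogen leaches into water. But amylopectin is insoluble, and methanol fixation and storage weaken its fluorescence. The groups might still rank correctly, yet well-stocked cysts could slip under my cutoff and be reported as depleted. No safe holding time in buffer has been established, so I will also compare briefly stored and month-old slides from one preparation before anyone commits the money.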